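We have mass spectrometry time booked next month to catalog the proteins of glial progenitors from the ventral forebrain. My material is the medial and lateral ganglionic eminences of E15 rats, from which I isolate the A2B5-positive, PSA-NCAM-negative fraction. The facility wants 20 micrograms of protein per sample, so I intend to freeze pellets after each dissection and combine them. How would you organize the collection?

Use the first dissection to count βIII-tubulin+ cells in the selected fraction, before you bank anything. Forebrain neurons can carry exactly the markers you are selecting. Dorsally they outnumber the progenitors by roughly four to one, but ventral tissue needs its own measurement. Pooling pellets or adding columns would leave that neuronal protein in your catalog.

If the stain shows no neurons, freeze fresh pellets as planned. Otherwise, let culture conditions do the separation:

1. Coat dishes with fibronectin/laminin and plate the cells in DMEM/F12 plus N2-type supplements and bFGF at 10 ng/mL. Leave out serum, which induces astrocytes.
2. Incubate at 37°C for around seven days, splitting twice and keeping only attached cells. Neurons are lost because they hold on less firmly and fare badly in this medium.
3. Confirm on a companion coverslip that βIII-tubulin is undetectable. Do this for every batch, as the method rests on sparse evidence.
4. Wash thoroughly and lyse, using an identical schedule for all replicates.

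Present the catalog as that of culture-expanded progenitors, whose proteins may differ from those in the embryo.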